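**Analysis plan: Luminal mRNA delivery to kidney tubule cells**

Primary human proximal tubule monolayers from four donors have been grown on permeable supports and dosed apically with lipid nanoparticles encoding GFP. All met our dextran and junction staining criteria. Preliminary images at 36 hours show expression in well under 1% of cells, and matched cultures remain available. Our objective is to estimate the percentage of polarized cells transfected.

Sealed monolayers can carry unpolarized surface cells that inflate top-layer or projected counts. We will therefore locate every positive in confocal XZ and YZ sections, scoring it as integrated if it shares the ZO-1 belt and overlying if it rests above it. The endpoint will be 100 × integrated positives / all integrated cells, with overlying and ambiguous cells tabulated separately. Because transfected cells may also be expelled from the sheet, we will treat overlying positives as artifacts only if unexposed supports carry similar overlying numbers and neither earlier imaging nor apical washes indicate expulsion.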